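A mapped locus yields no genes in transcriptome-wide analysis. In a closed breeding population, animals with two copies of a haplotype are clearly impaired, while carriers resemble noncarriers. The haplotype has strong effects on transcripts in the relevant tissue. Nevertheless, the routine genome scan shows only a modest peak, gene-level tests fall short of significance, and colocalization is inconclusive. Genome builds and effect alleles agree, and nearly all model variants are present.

The likeliest explanation is a recessive effect being tested with additive models. When homozygotes are uncommon, unaffected carriers dilute the association. Standard TWAS and colocalization inherit that weak signal, however strong the expression effects are.

1. Test inheritance first. Fit haplotype copy number as three categories in a mixed model accounting for relatedness, then rescan with both recessive codings (0/0/1 and 1/0/0). Keep each variant's smaller P value, reversing the effect's sign for 1/0/0.

2. If the peak strengthens, pass these statistics, unthresholded, to S-PrediXcan and coloc for expression and splicing. Dosage weights and recessive tests can still identify the same haplotype. Gene P values are approximate because you picked between codings and the LD assumes dosages, so check inflation away from peaks, require PP.H4 above 0.8, and confirm that conditioning on the colocalized variant removes the peak.

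3. Check tagging. If the haplotype outperforms every SNP under the same coding, the causal variant is probably untyped or poorly imputed. Define the shared homozygous interval and sequence a few affected animals, carriers and noncarriers.

4. Check what the expression models capture. Plot measured and predicted expression by copy number, along with junction usage. Having the model variants present does not mean they predict this haplotype's effect, and gene totals can hide missplicing. Intermediate expression in healthy carriers would suggest that one working copy suffices.

You can also test the phenotype against predicted expression or splicing in individual-level data, allowing a threshold effect.

If homozygotes are too few, genotype more offspring of existing carrier matings and prioritize genes through recombinants, coding consequences and allele-specific expression in carriers. Long haplotypes can alter several innocent transcripts, so colocalization may remain inconclusive even with the right model.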